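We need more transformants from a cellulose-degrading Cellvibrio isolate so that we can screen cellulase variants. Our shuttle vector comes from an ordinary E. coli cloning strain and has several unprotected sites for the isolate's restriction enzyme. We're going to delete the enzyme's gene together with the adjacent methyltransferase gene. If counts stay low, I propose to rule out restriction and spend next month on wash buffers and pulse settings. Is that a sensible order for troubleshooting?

Put a test of plasmid source ahead of the buffers. Low counts after that deletion would not clear restriction. There are bacteria in which the methyltransferase represses a nuclease that cuts methylated DNA, so removing both genes opens one route and blocks another. That is reason enough to check your isolate.

1. Recover the vector from a transformant of the deletion strain and from one of the original isolate. Even rare colonies will give you starting material. Make independent preparations from both, and from E. coli.

2. Electroporate the same mass of each into the deletion strain under identical conditions, and work out colonies per microgram.

3. Look first at the two Cellvibrio preparations. If the deletion strain's own vector clearly wins, suspect methylation-dependent restriction. If both work and only the E. coli vector fails, also search for another restriction–modification system. In either case, good counts with its own vector show that the cells and pulse can deliver DNA.

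4. If a second barrier appears, try putting the methyltransferase back first. Express it while the culture grows for competent cells, and compare with cells carrying an empty vector. If it represses the barrier, yields with methylated plasmid will rise, while the strain's own plasmid will transform both cultures well.

5. If the results point to methylation-dependent restriction, or you cannot obtain the preparations, make a deletion confined to the endonuclease. Transform it and the original isolate with vector from E. coli and from the original isolate. Compare log efficiencies. The mutant-to-parent ratio with E. coli vector tells you what the enzyme was costing you, and the ratio with protected vector should be about one.

Move on to buffers and pulse settings if all three sources give similarly poor counts. If keeping the methyltransferase improves uptake of your E. coli vector, run the cellulase screen in the endonuclease-only strain.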